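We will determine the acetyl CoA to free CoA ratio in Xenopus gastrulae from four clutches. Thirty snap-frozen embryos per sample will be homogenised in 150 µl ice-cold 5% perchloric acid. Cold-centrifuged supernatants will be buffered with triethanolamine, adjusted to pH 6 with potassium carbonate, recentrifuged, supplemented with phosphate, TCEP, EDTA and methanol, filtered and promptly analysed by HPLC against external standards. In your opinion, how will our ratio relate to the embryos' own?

I'll start in the embryo, where both pools turn over quickly. Snap-freezing holds them, and homogenising straight into cold acid stops the enzymes. Long-chain acyl CoAs and CoA covalently attached to protein stay in the pellet, but neither belongs in this ratio. Liquid trapped there, or later in the perchlorate precipitate, takes both analytes about equally.

Could acetyl CoA hydrolyse on the way? That would count twice, lowering the numerator and raising the denominator. Starting from equal pools, a 10% conversion would lower the ratio by about 18%. But thioesters are stable in cold acid and at pH 6, and the triethanolamine guards against alkaline overshoot, so I'd expect roughly a few percent at most.

Free CoA could also oxidise, but mild acidity and EDTA slow this, and TCEP reverses it. TCEP will additionally release CoA from existing soluble disulfides, though these should be a small pool in unstressed embryos. Filtration should treat both compounds similarly, and separate standards account for their detector responses.

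I therefore expect your ratio to be close to the embryos' own, probably within roughly 10–20%, with any bias slightly downward. It will represent a whole-embryo average across tissues and compartments.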